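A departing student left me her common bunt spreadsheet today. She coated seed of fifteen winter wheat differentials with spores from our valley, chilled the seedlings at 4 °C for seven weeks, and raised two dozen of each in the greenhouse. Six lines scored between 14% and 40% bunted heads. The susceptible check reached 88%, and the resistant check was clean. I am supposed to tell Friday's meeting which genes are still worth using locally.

I can name the strong candidates on Friday, but I cannot call those six overcome. The 10% rule is a field rule, and after long chilling and greenhouse growth, a large share of the failures may hold up outside. Her checks would look fine either way, since very susceptible and very resistant wheats shift little.

What I need is her spore batch in outdoor plots. I will dress all fifteen lines and the checks at 0.75 g per 100 g, then sow once autumn soil cools to 5–10 °C. Two randomized blocks, about 140 plants per plot and two seasons should do.

I will score the percentage of heads with any bunted spikelet, wanting at least 50% in the susceptible check before I believe a pass. Only repeated field scores above 10% will reject a gene, and close calls go outside again. Greenhouse-only failures get flagged for use in combinations, while those in lines that cannot overwinter stay undecided.

Little is known about which genes shift, so setting my verdicts beside hers will be our local check.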